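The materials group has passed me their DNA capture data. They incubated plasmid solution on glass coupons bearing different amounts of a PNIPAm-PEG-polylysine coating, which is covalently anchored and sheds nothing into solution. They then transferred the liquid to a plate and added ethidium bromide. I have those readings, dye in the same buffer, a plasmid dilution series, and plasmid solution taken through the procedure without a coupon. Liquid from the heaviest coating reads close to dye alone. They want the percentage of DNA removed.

My first question is whether dye in buffer represents the background in these wells. It can fail when a copolymer of this kind shares the solution with ethidium. The polymer may then quench the dye by something like a quarter, although that size is not firmly established. A reading equal to dye alone can hide accessible DNA in that case, and each polymer concentration needs its own DNA-free blank.

Here the polymer stays on the glass, and the dye was added only after the liquid had been taken off. There is no polymer in the wells to quench anything. The ordinary blank is right, and I can use the data I already have.

1. I will average the dye-only wells to obtain B and subtract it from all samples and standards.
2. I will plot the dilution series and check that the readings I need lie within its linear range.
3. Taking S as the liquid from a coupon and D as the plasmid handled without one, I will calculate the percentage remaining as 100 × (S − B)/(D − B). This reference also accounts for routine handling losses.
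4. I will subtract that value from 100 to obtain the percentage removed, and plot it against the amount of coating with the spread of any replicates.
5. Where S cannot be distinguished from B, I will use the standards and the blank scatter to report the remaining DNA as below the detection limit.

The low reading for the heaviest coating therefore means what it appears to mean: little plasmid remains in the liquid. I will report this as removal from solution, since the measurement says nothing about how tightly the DNA is packed on the surface. The group does not need to run another plate.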